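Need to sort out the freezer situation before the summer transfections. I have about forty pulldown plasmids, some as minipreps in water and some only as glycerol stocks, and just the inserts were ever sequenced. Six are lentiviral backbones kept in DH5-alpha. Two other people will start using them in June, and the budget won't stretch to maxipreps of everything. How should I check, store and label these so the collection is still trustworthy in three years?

I'd send all forty for whole-plasmid nanopore sequencing, which needs only miniprep DNA and catches backbone errors. Streak the glycerol stocks and prep single colonies first, and transform the DNA-only plasmids, so each stock comes from the sequenced culture.

Move the six lentiviral plasmids into Stbl3 or NEB Stable at 30 °C before sequencing, since their LTRs can recombine in DH5-alpha. Check later preps by digest.

Keep duplicate 20% glycerol stocks at −80 °C, ideally in separate freezers, and DNA in TE at −20 °C. Give each clone a number on printed cryolabels, linked to a shared sheet listing its sequence, resistance, strain, date and location.

Give your colleagues working aliquots and keep the masters separate. Endotoxin-free midipreps of only the summer's constructs will stretch the budget.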